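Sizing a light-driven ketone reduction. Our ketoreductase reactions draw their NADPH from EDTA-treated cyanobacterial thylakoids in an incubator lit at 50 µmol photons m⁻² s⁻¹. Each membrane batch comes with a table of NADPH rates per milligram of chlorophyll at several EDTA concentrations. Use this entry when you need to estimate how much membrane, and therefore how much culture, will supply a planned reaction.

The customary estimate divides NADPH demand by the table's plateau rate, which overstates the membrane needed. EDTA detaches phycobilisome antennae along with F1, so in weak light it yields only about a third more activity. Restoring the antennae roughly doubles the unstripped rate.

1. Strip with 10 mM EDTA and sonication to release the proton gradient, then wash twice into buffer with 10 mM MgCl₂ to clear the chelator.
2. Add purified phycobilisomes to stripped and control membranes, since isolation depletes both. Use about 18 µg phycocyanin and 9 µg allophycocyanin per 5 µg chlorophyll in 1 mL.
3. Incubate for 20 minutes in darkness at room temperature, then pellet to remove unbound antennae. Increase the addition until activity levels off, because equal chlorophyll does not ensure equal light capture.
4. Confirm uncoupling against reconstituted, unstripped membranes given 2 mM ADP and 5 µM FCCP.
5. Divide demand (nmol/min) by the restored rate (nmol/min/mg) to obtain milligrams of chlorophyll, then by your chlorophyll yield per liter to obtain culture volume. Use your own measured rate, since the gain may vary with strain and lighting.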